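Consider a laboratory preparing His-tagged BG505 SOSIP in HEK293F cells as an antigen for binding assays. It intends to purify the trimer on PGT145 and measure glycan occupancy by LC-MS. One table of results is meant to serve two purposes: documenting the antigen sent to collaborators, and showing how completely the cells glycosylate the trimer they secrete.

These purposes require different measurements. For the antigen, the plan is sound. The collaborators will receive PGT145-purified protein, so that is the material to analyze, with its purification stated.

The claim about secretion needs more. At a few sites, PGT145-purified trimer has occupancy more than 20% above that of trimer obtained by tag capture and size exclusion. These include N190 and N197, and also N611 and N618 in gp41, well away from the antibody's apex epitope. Even a remote site can therefore look nearly full in one preparation and substantially vacant in another.

Divide a single harvest. Purify one part on PGT145 and the other on Ni-NTA, following the latter with size exclusion to separate trimers from tagged monomers and dimers. Compare individual sites, since most agree and a mean obscures the exceptions. Repeat any discrepancy larger than measurement error with a second harvest. Tag purification provides a serviceable estimate, although disagreement alone cannot show which route is more faithful.

This laboratory should ship the antigen with its PGT145 values and describe secretion with both sets, each labeled by route.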